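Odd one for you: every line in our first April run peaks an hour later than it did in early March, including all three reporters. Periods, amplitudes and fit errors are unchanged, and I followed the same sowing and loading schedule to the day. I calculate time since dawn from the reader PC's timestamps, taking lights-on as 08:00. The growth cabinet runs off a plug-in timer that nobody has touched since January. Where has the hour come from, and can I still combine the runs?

The hour almost certainly comes from daylight saving time. The clocks go forward in March in both Europe and North America, and your PC will have updated itself while the plug-in timer stayed on winter time. The lights now come on at 09:00 by the PC, so counting from 08:00 adds an hour to every peak without changing period, amplitude or fit error.

You can combine the runs once that is corrected:

1. Compare the timer with the PC before adjusting either. The timer should be an hour behind. Check when the lights actually come on too, since timers can drift or lose time in a power cut.

2. Recalculate April with dawn at 09:00, or the time you observed, leaving the raw timestamps intact. Refit over the same window of time since dawn as in March, and the controls should line up.

3. Check any run that spanned the clock change. If there is an extra hour between consecutive readings, subtract it from all later timestamps and refit.

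4. Work out when you loaded relative to true dawn. If you went by the wall clock, the April plants went in an hour earlier in their own day. That can cause a small real shift, particularly if it shortened their last light period, so it is the first suspect for any remaining offset.

5. Combine the data with run as a blocking factor, comparing each line with the controls from its own run.

If the lights turn out to come on at 08:00 by the PC after all, check the time zone in the exported files and your analysis script. You can still compare phases relative to each run's controls in the meantime.

To stop the reverse happening in autumn, leave the timer alone, keep the PC on winter time all year, and record the observed lights-on time with each run.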